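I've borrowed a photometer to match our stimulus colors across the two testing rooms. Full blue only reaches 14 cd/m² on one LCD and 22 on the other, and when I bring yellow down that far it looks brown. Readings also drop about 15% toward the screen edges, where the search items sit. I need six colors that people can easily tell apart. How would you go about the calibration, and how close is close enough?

Don't let full blue set your luminance. Add some red and green to make a paler blue, and match everything at about 35 to 40 cd/m², or as near as the dimmer monitor's red allows. Brown is just yellow or orange that is dark relative to its surroundings, so use a black background and avoid white text. I'd also drop yellow and try red, orange, green, teal, blue and magenta. If you need yellow, go brighter and accept a paler red.

Warm the monitors up for 30 minutes, disable dynamic contrast and night modes, and adjust the backlights until the whites match. Under testing lighting, tune each color separately for each monitor and save the RGB values by room. Matching hue as well takes a colorimeter.

Measure at the actual item positions, aiming from the participant's eye position if it's a spot meter. A 15% falloff is ordinary for LCDs. Match the average across positions and show each color equally often at each, correcting by location only if location is itself a condition.

Within 5% between colors is a sensible target, and 10% between rooms is fine if each person stays in one. Equal luminance doesn't guarantee equal salience, so counterbalance color roles within each room.

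Before returning the photometer, have a few people name the colors at the search positions while fixating centrally. Adjust any confused pair, remeasure and lock the monitor settings.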